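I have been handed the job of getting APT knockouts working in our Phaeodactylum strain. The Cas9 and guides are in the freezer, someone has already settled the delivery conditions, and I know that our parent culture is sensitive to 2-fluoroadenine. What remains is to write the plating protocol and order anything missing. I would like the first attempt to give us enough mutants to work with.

Most people would start with normal agar plus the drug, and that was my instinct too. Why feed adenine to a mutant that lacks its salvage enzyme and builds purines from scratch? If I tested it on the parent strain, I would see toxicity and feel even surer about leaving it out.

But that test uses the wrong cells. I care about freshly edited ones facing 2-fluoroadenine, and substantially more of those come through when adenine is included. Nor does it rescue unedited cells at the working dose. I cannot explain the benefit, but I should use it.

So I will order adenine and make half-salinity L1 plates with 5 mg/L of it plus 10 µM 2-fluoroadenine. The cells get two drug-free days, then at least a fortnight on plates before I restreak and genotype both alleles.

The supporting evidence is slim, so half of my pilot goes on adenine-free selection, with no-guide controls on each medium. I will compare confirmed mutants per cell spread. Our stock cultures stay in plain medium.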